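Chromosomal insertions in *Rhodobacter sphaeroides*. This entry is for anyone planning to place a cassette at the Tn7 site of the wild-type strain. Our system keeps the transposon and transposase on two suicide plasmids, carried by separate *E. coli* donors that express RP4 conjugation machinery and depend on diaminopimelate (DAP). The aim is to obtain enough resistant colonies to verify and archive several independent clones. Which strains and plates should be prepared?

Always include a conjugal helper strain, beginning with your first attempt. Without it, the two donors can yield no colonies in this recipient, making Tn7 appear inactive. With it, integrants are recovered. Do not drop it because the donors already have RP4 functions. The benefit is real, although its basis remains unknown.

These settings come from *Novosphingobium aromaticivorans*, where they work, and are the place to start for *Rhodobacter*.

1. Culture four strains: the recipient, each donor and a helper bearing pEVS104. Choose a DAP-requiring helper so that it can be removed along with the donors, and supply DAP at 300 µM.
2. Normalize all four to OD600 3, so that volumes set the cell proportions. Pool 1 mL of recipient, 200 µL of transposase donor, 400 µL of transposon donor and 400 µL of helper.
3. Centrifuge at 4,000 × g and spot the pellet, since conjugation needs cell contact. Use agar with DAP and no antibiotic to keep every partner alive. Allow 4 hours at 30°C.
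4. Take the cells up in 1 mL and select for the transposon on DAP-free plates, where *E. coli* cannot grow.
5. Check colonies by junction PCR, because resistance does not establish the insertion site.
6. If there are too few, switch to a recipient that already expresses tnsABCD from replicating pTNS++. Grow it in 25 µg/mL spectinomycin to hold the plasmid, then mate in the transposon. This greatly improves on triparental recovery, an effect established, like the failure itself, in one strain background. It is the fallback because it adds work and may not outdo the helper.
7. After step 6, cure the plasmid so that the finished strain no longer makes transposase. Streak without antibiotic, grow single colonies in antibiotic-free liquid for 24 hours, plate and patch. About a third become spectinomycin sensitive, so patch a dozen or more and archive the sensitive clones.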